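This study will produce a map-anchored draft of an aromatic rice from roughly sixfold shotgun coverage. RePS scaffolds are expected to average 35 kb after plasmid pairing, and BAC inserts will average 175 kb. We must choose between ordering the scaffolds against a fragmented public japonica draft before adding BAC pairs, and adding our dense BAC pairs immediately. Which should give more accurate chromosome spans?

We will lengthen the scaffolds against the japonica draft before any BAC pair is used. Direct linking with inserts five times the scaffold length can make RePS rice super-scaffolds nearly twice their proper size, and dense ends do not prevent it. The draft can serve despite its fragmentation, probably because its breaks mostly differ from ours.

After confirming collinearity, we will join scaffolds placed consecutively by unique anchors, accepting only links with two or more pieces of evidence. Japonica will contribute order, orientation and approximate gaps. It will contribute no bases, and its gaps will be excluded from genome size estimates. BAC linking and map anchoring will follow.

From the complete procedure, we expect megabase super-scaffolds largely consistent with the map, with a gene-poor tenth or so of the assembled sequence unmapped. We will compare gapped span with flow cytometry and inspect marker order. Because markers cannot verify local joins and borrowed order can mask rearrangements, we will label every borrowed join in the release.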